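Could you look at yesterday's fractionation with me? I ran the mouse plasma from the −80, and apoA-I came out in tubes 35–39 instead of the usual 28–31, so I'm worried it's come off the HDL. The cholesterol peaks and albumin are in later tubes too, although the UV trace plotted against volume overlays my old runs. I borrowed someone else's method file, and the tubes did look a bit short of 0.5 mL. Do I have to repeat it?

No, you shouldn't need to repeat it. The borrowed method almost certainly collected 0.4 mL fractions. Tubes 28 to 31 at 0.5 mL correspond to 14.0 to 15.5 mL collected, and tubes 35 to 39 at 0.4 mL correspond to 14.0 to 15.6 mL, which is the same place.

That also explains the matching UV trace and the short tubes. If apoA-I had come off HDL, it would have moved relative to HDL cholesterol and albumin, whereas yours all moved together.

To confirm it and use the run:

- Check the fraction size and collection start in the run log. You can also weigh an untouched tube against an empty one, expecting about 0.40 g of liquid.
- Replot apoA-I and cholesterol against elution volume, and check that apoA-I sits on the HDL peak as usual.
- Choose pools by volume, and use the actual fraction size to calculate amounts. Assuming 0.5 mL for 0.4 mL fractions would overstate them by 25%.

I'd only rerun, ideally with fresh plasma, if apoA-I still trails HDL cholesterol after replotting. Save your own copy of the method with 0.5 mL fractions for next time.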